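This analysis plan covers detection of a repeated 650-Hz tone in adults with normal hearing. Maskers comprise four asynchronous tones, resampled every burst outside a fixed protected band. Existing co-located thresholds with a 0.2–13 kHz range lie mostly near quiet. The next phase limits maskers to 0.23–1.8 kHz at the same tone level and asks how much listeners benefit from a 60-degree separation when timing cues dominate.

We will measure new co-located baselines, interleave the ranges, and calculate release as co-located minus separated threshold within each range. Adjusting existing baselines for density would add only a few decibels, whereas a three-octave masker can disrupt segregation of the signal and add roughly 20 dB. Staircases will accommodate that rise. Because the figure is provisional, we will first estimate each baseline using otherwise identical tones within a third of an octave of 650 Hz. Small broadband release in listeners near quiet will be treated as limited by the floor.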